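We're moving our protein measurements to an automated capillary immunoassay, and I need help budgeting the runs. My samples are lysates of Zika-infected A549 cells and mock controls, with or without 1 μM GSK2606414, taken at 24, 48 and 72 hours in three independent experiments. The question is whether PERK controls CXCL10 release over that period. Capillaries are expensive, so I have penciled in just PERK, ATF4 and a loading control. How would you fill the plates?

Give the late ATF4 capillaries to IRE1α, and budget for phospho-IRE1α, total IRE1α and PERK at every time. Changing instruments leaves the biology the same. Expect the compound to partly reduce IRE1α phosphorylation at 48 and 72 hours, but not at 24, which your panel would miss. ATF4, like spliced XBP1, fades even with vehicle while the sensors stay phosphorylated.

First use thapsigargin lysates, with and without drug, to establish linear ranges and confirm that the capillaries resolve PERK's slower form. If they don't, keep PERK on a conventional blot.

For each sample, divide the phospho-IRE1α peak area by the total IRE1α area to obtain R. Calculate 100 × (1 − R with drug / R with vehicle) at each time, and test log ratios paired by experiment. Examine total peaks separately, as shrinking totals inflate R.

The late decrease has limited evidence behind it, so see whether yours agrees. If so, titrate at 48 hours, reading both sensors. They will probably fall together, in which case report both and test CXCL10 after PERK depletion.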